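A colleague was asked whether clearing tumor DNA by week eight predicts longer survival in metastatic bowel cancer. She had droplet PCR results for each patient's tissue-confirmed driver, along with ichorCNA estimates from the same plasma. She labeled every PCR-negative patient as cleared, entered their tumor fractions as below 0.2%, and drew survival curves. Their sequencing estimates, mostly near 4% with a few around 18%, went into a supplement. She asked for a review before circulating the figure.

Most analysts would start by grouping on PCR status too, but one negative locus cannot cap tumor fraction. The patients near 18% may have substantial circulating tumor DNA, which would distort the cleared group's curve. Before regrouping, establish ichorCNA's floor with healthy plasma outside the reference panel and patient plasma independently known to be low in burden. The cluster at 4% may be a plateau, although some pipelines reach zero. Flag patients well above the floor as possible PCR misses, check their profiles against tissue, and repeat the survival analysis with them separated.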